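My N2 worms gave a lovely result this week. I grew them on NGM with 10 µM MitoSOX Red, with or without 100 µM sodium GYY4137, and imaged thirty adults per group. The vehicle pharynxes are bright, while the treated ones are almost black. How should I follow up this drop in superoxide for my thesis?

Suspect the probe first, because GYY4137 can quench MitoSOX on a shared plate and mimic suppression. Evidence is thin, so check worm-free plates, then buffer containing xanthine and xanthine oxidase. Calculate (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A ratio reproducibly below one makes your comparison unreliable. Pilot a repeat in which you treat without dye, wash three times in M9, and stain both groups on identical donor-free plates with 10 µM MitoSOX. Confirm any remaining decrease with an independent redox sensor.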